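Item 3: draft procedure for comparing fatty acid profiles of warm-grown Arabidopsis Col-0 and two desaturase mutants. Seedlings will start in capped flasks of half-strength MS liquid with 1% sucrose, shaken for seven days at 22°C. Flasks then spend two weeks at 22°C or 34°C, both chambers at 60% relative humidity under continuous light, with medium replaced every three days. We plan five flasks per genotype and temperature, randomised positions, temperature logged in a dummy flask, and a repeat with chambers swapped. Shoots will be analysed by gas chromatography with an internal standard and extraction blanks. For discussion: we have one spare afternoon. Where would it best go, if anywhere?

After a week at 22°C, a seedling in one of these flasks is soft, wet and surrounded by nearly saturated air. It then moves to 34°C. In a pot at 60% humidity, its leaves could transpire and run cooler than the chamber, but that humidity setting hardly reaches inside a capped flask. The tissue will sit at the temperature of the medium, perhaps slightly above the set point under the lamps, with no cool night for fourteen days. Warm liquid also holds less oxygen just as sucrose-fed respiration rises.

Does any of that leave a gap in the design? Shaking aerates the medium, and replacing it every three days renews the sugar and the headspace while limiting any concentration by evaporation. Warming under the lamps will show in the dummy flask. The greater drying power of air at 34°C would matter for a potted plant, but these seedlings sit in liquid under a humid headspace at both temperatures, so adjusting the chamber humidity would gain nothing.

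The warm seedlings may grow differently, and the mutants may respond differently from Col-0. That is part of the comparison being made, with each genotype also grown at 22°C as its own reference. Gas chromatography needs little tissue, so smaller shoots should still supply enough, and an afternoon could not predict a fortnight's growth in any case.

Five flasks per combination give real replication, randomisation spreads position effects, and swapping chambers separates temperature from cabinet. The internal standard and blanks cover recovery and contamination. I see nothing that needs the spare afternoon, and I would run the procedure as drafted.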